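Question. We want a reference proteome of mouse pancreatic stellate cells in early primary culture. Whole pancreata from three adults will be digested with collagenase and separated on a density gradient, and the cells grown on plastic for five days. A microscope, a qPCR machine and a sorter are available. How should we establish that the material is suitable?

Model answer. Changes on plastic would normally be a concern, but cultured cells are what is wanted. The harder task is choosing evidence of identity, because a conventional label may extend to cells that nobody thought to examine, whose properties are then misassigned. A fly genetic tool intended for GABA neurons, for example, also targets insulin-producing cells.

Retinoid, lipid droplets and FABP4 are similarly permissive, even alongside low EPCAM and CD45. Around a third of a culture satisfying all five can be mesothelium from the organ's surface, whose proteins would be listed as stellate.

On day five, therefore, count SCA1-positive fibroblasts and GPM6A-positive mesothelial cells among all nuclei. Support this with qPCR for Dpt versus Msln and Upk1b. If necessary, sort retinoid-positive, SCA1-positive cells, excluding F4/80, CD31 and CD45. Then retest, aiming provisionally for at least 90% fibroblasts and under 5% mesothelium.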